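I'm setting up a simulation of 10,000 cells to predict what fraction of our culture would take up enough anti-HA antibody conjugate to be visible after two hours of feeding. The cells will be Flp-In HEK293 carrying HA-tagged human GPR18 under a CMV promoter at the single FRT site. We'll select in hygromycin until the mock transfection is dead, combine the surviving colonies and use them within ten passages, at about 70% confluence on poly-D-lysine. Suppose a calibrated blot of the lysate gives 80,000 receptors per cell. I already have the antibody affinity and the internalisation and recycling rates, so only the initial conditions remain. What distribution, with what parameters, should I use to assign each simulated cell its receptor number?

The blot gives a mean of 80,000 receptors, but the fraction of visible cells depends on how those receptors are shared out. A single FRT site suggests one fairly narrow lognormal, since copy number and genomic position are fixed, while cell size and transcriptional noise act roughly multiplicatively.

That picture fits a verified expressing clone, whereas this culture will be an unscreened pool. Hygromycin resistance is driven by the SV40 promoter at the landing site, and the receptor has its own CMV promoter. A cell can therefore survive selection with its receptor silenced, and a dead mock plate cannot exclude that. If GPR18 slows growth, such cells would also gain ground. The blot would average them in unnoticed, yet no amount of feeding would label them specifically.

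Extra random integrations could add a bright tail, but should be uncommon and would mostly affect cells that are already visible. Ten passages limits drift, though it cannot remove differences present when the colonies were pooled. I see little reason for poly-D-lysine or 70% confluence to create another population.

The lysate also includes intracellular receptors, which may be a large share for GPR18. That affects where receptors start, so I would treat the assigned number as a total and set the surface fraction to the recycling rate divided by the sum of the recycling and internalisation rates. This assumes that most of the blotted protein cycles.

I would use a lognormal with an added group at zero. Give each cell a 20% chance of having no receptors, and draw the rest with a natural-log mean of 11.39 and standard deviation of 0.5. Expressing cells then have a median near 88,000 and a mean of 100,000, preserving 80,000 overall. I am reasonably confident in the shape, but the width and the 20% are starting guesses. Because the silent fraction caps your prediction, I would check both with one anti-HA flow cytometry run on the permeabilised pool, gated against parental cells.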